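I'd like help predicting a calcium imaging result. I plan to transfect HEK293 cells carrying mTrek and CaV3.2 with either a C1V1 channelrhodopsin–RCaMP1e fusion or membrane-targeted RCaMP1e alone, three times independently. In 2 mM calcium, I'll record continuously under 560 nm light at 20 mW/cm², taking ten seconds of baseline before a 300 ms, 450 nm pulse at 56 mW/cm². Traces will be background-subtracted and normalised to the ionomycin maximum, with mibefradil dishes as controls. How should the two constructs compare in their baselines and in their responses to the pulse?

Let's put the two lights side by side, using rough numbers. The imaging beam delivers 6 × 10¹⁶ photons/cm²/s and the pulse 1.3 × 10¹⁷. But C1V1 peaks near 540 nm and absorbs perhaps a third as well at 450 as at 560, so the two drive it about equally.

With an effective cross-section around 10⁻¹⁶ cm², imaging activates each channel several times per second. Closing takes roughly 100 ms, so we could have a third open before desensitisation. That should depolarise a small HEK cell substantially, even against mTrek.

Now compare timescales. CaV3.2 needs a negative resting potential to stay available and inactivates within tens of milliseconds of depolarisation. Our ten-second baseline is therefore a long stimulus, leaving few channels for the pulse to recruit.

We should expect C1V1 cells to show a calcium rise when imaging starts, settling to a probably elevated baseline, then little or no further response to blue light. RCaMP-only cells should stay low and essentially flat. Mibefradil should reduce the early rise, and ionomycin normalisation won't undo the preactivation. We can confirm this by recording from the first illumination after darkness. For a true resting baseline, we should use blue-activated ChR2, or much dimmer, brief imaging exposures.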